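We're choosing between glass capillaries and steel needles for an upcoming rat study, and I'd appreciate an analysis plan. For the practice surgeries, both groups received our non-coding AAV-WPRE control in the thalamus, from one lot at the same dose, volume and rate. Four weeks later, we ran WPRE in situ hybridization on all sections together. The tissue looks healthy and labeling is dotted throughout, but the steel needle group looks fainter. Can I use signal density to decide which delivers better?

The usual approach is to compare mean density, and its weakness is that density reflects RNA handling as well as delivery. That matters when a punctate null is compared with a cell-filling coding vector, because the null can look underdosed. All your rats received one construct, so RNA handling should be alike. Go ahead with densitometry.

1. Code the slides and image matched thalamic levels using identical settings that resolve the dots without saturation.
2. Outline the target anatomically, measure its mean signal, and subtract background measured in uninjected tissue.
3. Average the sections within each rat.
4. Calculate the steel-to-glass ratio of group means with a confidence interval. Keep poorly injected rats in, since injection reliability is part of your question.
5. Inspect the tracks for reflux or misplacement that could explain low values.

Dotted labeling is normal for this vector and gives you no reason to discount a difference between the groups. If steel is consistently lower, read that as poorer delivery to the target and choose glass.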